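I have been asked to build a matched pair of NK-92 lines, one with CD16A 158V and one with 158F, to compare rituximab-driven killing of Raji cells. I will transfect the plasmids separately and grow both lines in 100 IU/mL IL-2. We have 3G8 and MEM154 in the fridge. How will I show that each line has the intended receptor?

My first thought is to call the MEM154-bright line V and the dim one F. But I should expect both to be dim. Even with V, these transfectants give at most about five or six times the isotype signal, and the variants separate poorly. Too little receptor is the likely explanation. I could end up discarding a perfectly good V line.

So identity has to come from sequence. I will read codon 158 in both plasmids and in cDNA from the finished lines. Known genotypes must give the right bases, and my no-template and no-reverse-transcriptase tubes must be clean.

That leaves surface protein, which I will check with 3G8. It sees both variants but binds V more strongly, so I must not treat equal brightness as exactly equal receptor numbers.

Could I divide MEM154 by 3G8? I cannot assume that ratio types anything. I would first need reproducible separation of sequence-verified lines, and those are what I am still making.

I will name the lines by sequence and start the rituximab comparison once both are clearly 3G8-positive.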